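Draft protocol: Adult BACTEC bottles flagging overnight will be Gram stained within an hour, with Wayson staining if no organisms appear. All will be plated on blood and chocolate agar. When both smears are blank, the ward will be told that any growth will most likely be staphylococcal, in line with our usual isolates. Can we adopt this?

Comments: The message follows two tests with overlapping weaknesses, and such tests keep overlooking the same things. Likewise, cell biologists cannot confirm slow protein export with extra cargoes on one tether, since sluggish release might delay them all. Both our stains need organisms visible in a drop, and the message would steer wards away from those most often unseen. Revise it first.

1. Say that blank smears do not exclude candidemia. Provisionally, about half of any isolates will be yeasts, usually Candida albicans.
2. Link a year's initial Gram readings, Wayson readings and subcultures.
3. Calculate each group's miss rate after each stain, keeping C. albicans separate.
4. Reword the message around the groups contributing most double misses.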